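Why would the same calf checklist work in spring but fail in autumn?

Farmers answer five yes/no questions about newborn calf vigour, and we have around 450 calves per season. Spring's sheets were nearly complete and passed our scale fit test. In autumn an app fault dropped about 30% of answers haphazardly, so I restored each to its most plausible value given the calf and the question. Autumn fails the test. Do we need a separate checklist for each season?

Best answer: Suspect the restored values first. Real calves sometimes do the less likely thing, whereas your replacements never do. A Rasch model expects those surprises, and fitting it afresh does not make up for their absence. With nearly a third of a short checklist replaced, Q1 can reject most of the time although nothing is wrong, however haphazard the fault was.

Take the replacements out, estimate the autumn model from the farmers' actual answers by marginal maximum likelihood, and retest. That still rejects somewhat too readily, so check the intact sheets separately too.

If you must fill gaps, sample "yes" with probability 1/(1 + exp(difficulty − vigour)), and only for calves with three or more answers. Avoid switching to each calf's rounded average, which can pass the test while exaggerating reliability and differences between calves.

How large the effect is for your checklist is uncertain. Simulate seasons from the fitted model, drop 30% of the answers, and count rejections under both your old and new procedures before blaming the season.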